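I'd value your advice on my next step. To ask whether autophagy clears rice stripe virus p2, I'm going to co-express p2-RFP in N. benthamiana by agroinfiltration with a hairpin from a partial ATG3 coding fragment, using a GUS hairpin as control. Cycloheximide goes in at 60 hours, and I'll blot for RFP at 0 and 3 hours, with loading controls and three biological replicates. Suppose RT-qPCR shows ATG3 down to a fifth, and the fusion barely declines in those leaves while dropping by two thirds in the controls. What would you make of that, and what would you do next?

My first thought is that losing two thirds in three hours implies a half-life of roughly two hours, so near-complete stabilisation is a large effect. Since each chase is compared with its own starting point, differences in infiltration or expression would not easily explain it.

Could the hairpin be silencing other autophagy genes? That would require near-perfect matches of about 21 nucleotides, and the different ATG genes are largely unrelated in sequence. The likely additional targets are other ATG3 copies in this allotetraploid, which you want silenced anyway. An unrelated target would have to be both strongly suppressed and necessary for p2 turnover, which seems unlikely. Even a secondary effect on another ATG gene would still point to autophagy.

I also wonder about p2 being a silencing suppressor, because it could undermine the hairpin. However, ATG3 is down to a fifth in these leaves, so silencing evidently worked. Similarly, cycloheximide can dampen autophagy, but both arms receive it and the controls still clear the fusion briskly. Neither interference is large enough to spoil this comparison.

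I would therefore read the result as good evidence that p2-RFP turnover depends on ATG3, most likely through autophagy. Next I would repeat the chase with E-64d or concanamycin A against vehicle, expecting stabilisation and, with concanamycin A, accumulation of p2-RFP in vacuolar bodies that colocalise with GFP-ATG8. I would add an ATG5 or ATG7 hairpin as independent genetic confirmation, and check that ATG3 silencing reduces GFP-ATG8 cleavage. Running RFP alone and p2 with a small epitope tag would confirm that the turnover belongs to p2. If those agree, I would test whether p2 associates with ATG8 or a cargo receptor, and whether the same turnover occurs during infection.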